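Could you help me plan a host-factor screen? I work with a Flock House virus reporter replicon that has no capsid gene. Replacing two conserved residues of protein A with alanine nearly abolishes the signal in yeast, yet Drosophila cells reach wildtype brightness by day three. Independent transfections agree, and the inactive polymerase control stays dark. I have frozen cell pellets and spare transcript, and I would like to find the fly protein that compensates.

Sequence the replicon RNA from your fly pellets before screening anything. Rare wildtype revertants can take over within three days, even without capsid. Your dark control cannot detect that, and repeats may simply repeat the selection.

1. Add a time course, collecting RNA and reporter readings at 4, 12, 24, 48 and 72 hours.
2. Treat the spare transcript and all samples with signal with DNase. Amplify across both codons by RT-PCR, with controls lacking reverse transcriptase, and sequence.
3. At each changed base, calculate wildtype peak height over summed heights. Sanger traces can miss variants below about 10 to 20 percent.
4. Confirm that replicon RNA clearly exceeds the inactive control. Otherwise, sequence later samples or the negative strand.

If wildtype climbs, these residues matter in flies too, and brightness does not measure mutant fitness. Repeat from a newly isolated, verified clone to check for contamination.

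If the alanines persist, sequence the whole replicon for compensatory changes. Consider screening only if the sequence is stable, early kinetics are normal, and weaker wildtype amplification in yeast cannot explain the contrast.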